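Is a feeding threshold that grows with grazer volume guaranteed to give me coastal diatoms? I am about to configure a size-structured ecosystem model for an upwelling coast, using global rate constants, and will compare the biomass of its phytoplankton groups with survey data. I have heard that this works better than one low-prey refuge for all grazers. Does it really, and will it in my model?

Yes, it works in a California Current model. There, a shared refuge leaves diatoms the rarest group, even when chlorophyll looks good, whereas T = 0.012·V^0.27 mmol C/m³ (V is grazer volume in µm³) makes them dominant along the coast. The shift toward diatoms and small eukaryotes also holds with a coefficient of 0.025. It has not been established for other coasts or codes, so yours needs its own rerun.

Do your survey comparison first, and change nothing if diatoms look right. If they are low, set X = max(F − T, 0), where F is preference-weighted total prey. Replace only the saturation and refuge factors with X/(X + k)·(1 − exp(−ΛX)), using your half-saturation constant k and Λ = 1 m³/mmol C.

Judge the old and new runs against observed diatoms, chlorophyll, zooplankton sizes and the ratio of zooplankton to phytoplankton carbon. Expect few large grazers, and don't count on the biggest diatoms appearing. If diatoms come back and you can live with the rest, adopt the threshold.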